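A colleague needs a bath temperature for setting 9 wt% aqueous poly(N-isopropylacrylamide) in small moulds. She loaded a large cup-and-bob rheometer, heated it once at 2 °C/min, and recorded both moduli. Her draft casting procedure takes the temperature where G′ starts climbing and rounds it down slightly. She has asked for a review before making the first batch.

A ramp curve pairs the liquid's stiffness with the temperature of a sensor, and the two warm at different speeds. If the sensor is slower, the transition reads too low: a 30-second relative delay costs 1 °C at her rate. Rounding down would make that worse.

She should repeat the ramp at 1, 0.5 and 0.2 °C/min with fresh portions, because associations dissolve slowly. The trend gives the direction of the error, and only rates slow enough that the onset stops moving should count. Labs report mixed results and the sensor explanation is untested, so she should also check with a thermocouple in the liquid.

Even a correct onset could leave her moulds full of liquid, since G′ can start rising in a pre-gel state, before either gelation or clouding. She needs isothermal frequency sweeps in small steps above the onset. The gel point is where tan δ = G″/G′ is the same at every frequency. The bath belongs above that temperature, and below the cloud point if she wants clear castings.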